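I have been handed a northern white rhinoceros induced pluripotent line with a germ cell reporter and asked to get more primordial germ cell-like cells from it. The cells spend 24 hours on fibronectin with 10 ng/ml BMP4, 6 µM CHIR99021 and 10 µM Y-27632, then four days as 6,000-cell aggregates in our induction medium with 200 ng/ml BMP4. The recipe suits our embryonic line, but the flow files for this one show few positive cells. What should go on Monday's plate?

My instinct is to add more BMP4 and gate against wells without it. But these cells have already had BMP4 with a WNT agonist, and in some lines further BMP4 then suppresses induction. Zero could be my best condition. Specification would still depend on BMP, with preinduction perhaps supplying enough, though that explanation is unproven.

I'll leave preinduction alone and compare 0, 10, 50 and 200 ng/ml in the aggregates, replicating zero as fully as the rest. The curve may fall from the start.

My gates must come from undifferentiated and reporter-free cells. If I call the BMP4-free aggregates background, I could exclude the very population I want.

On day 4, I'll choose by percentage and by yield, which is the positive fraction times live cells per aggregate. Sorted cells should express SOX17, TFAP2C, POU5F1 and NANOS3, with reduced SOX2. If induction stays poor, I'll remove additives singly before raising anything.

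The evidence for omitting BMP4 is thin, so I'll repeat this independently and titrate every new clone.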